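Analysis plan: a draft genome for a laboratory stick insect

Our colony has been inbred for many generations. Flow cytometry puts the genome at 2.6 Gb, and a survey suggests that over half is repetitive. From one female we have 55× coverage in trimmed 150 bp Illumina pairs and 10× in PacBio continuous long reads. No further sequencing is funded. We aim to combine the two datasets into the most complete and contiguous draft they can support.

We will assemble with DBG2OLC, supplying only short-read contigs that look single-copy. The program finds overlaps between long reads through the contigs they share. Supplying everything would include collapsed repeats that link unrelated reads, shallow contigs that are often errors, and fragments with few informative k-mers. The resulting draft can be both shorter and more broken.

1. We will build unscaffolded contigs with SparseAssembler and tabulate their lengths and depths.

2. We will plot depth against length and locate the band where long contigs cluster. This band, rather than our 55× coverage, will set the cutoffs. Reported k-mer depth is roughly C × (L − k + 1)/L, for trimmed coverage C, read length L and k-mer size k, or about 37 at k = 51.

3. We will retain contigs longer than 300 bp at 0.5 to 1.5 times the observed central depth, adjusting to the plot. If residual heterozygosity produces a half-depth band, we will also test a lower floor. Losing most contigs, and even about 40% of their bases, will not be grounds for relaxing the filter, because the long reads still carry that sequence.

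4. We will run DBG2OLC on reads of at least 1 kb with `k 17 AdaptiveTh 0.001 KmerCovTh 2 MinOverlap 20 RemoveChimera 1`, keeping chimera removal on despite the low coverage.

5. Because evidence for the gain is limited, we will run an unfiltered control with identical settings. We will then vary cutoffs and parameters, comparing N50 and total length together and setting `LD 0` whenever the contigs change.

6. We will call consensus with the contig set used for the chosen assembly, then polish with the Illumina reads.

7. Since misjoins and duplication can inflate both statistics, we will check BUSCO recovery and map the short reads back, looking for high proper pairing and unimodal depth and insert sizes. Repeats will remain incomplete, so the draft may fall well below 2.6 Gb.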